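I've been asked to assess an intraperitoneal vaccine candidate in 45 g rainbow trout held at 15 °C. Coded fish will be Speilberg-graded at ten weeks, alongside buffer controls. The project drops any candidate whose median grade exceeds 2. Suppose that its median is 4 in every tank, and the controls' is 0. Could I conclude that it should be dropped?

Scorer bias is the obvious objection, but the fish will be coded. I am, though, judging harm through one of its consequences, and such measures miss whatever occurs without that consequence. Speilberg depends on adhesions: it overlooks pigment below grade 5, as well as fluid and microscopic fibrin. Trout can have these without adhesions, so a low grade may falsely clear a vaccine.

That error runs in only one direction, and this candidate would already have failed. Its fish might well have unrecorded pigment or fluid, but finding more damage couldn't bring a median of 4 under the limit. I'll grade as planned and, given that result, reject the candidate for excessive adhesions without further examinations.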